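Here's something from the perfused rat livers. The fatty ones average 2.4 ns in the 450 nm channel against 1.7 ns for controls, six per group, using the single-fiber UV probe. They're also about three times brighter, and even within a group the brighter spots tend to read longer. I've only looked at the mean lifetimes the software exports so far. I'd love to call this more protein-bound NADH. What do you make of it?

I wouldn't call it bound NADH yet. First rule out fixed fiber background, which shortens readings most at dim spots and could explain both trends. In germanium-core double-clad fiber, it comes mainly from the launch end, ahead of the tissue signal by about 10 ns per meter, so even a few percent matters if your software includes it.

Your fiber may differ, so export raw decays and compare a buffer blank taken at the same settings. If there's an early burst, start the window in the valley after it. Subtract any remaining blank, recalibrate with a known dye and refit. The lifetime should hold as you back the probe away.

Detector saturation can also lengthen readings at bright spots. Put an OD 0.5 filter before the detector at one. If the lifetime drops, suspect saturation and collect less light.

If the difference survives, my first bet is extra fluorescence from vitamin A or lipid oxidation products in the fatty livers. Binding does make NADH brighter and longer-lived, but so would adding a bright, long-lived emitter to that channel. Compare emission spectra or a greener channel. NADH peaks around 450 to 460 nm, whereas vitamin A peaks nearer 490 nm and bleaches quickly under UV.

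The most useful next experiment is a few minutes of nitrogen-equilibrated perfusate, followed by reoxygenation, with the probe clamped and gain fixed. Subtracting the unnormalized oxygenated decay from the hypoxic one largely isolates responsive NAD(P)H. A longer lifetime in that component in fatty livers would support your idea, while an unresponsive excess favors lipid-associated fluorophores.

For now, report only brighter 450 nm autofluorescence, with each liver as one replicate, and freeze some tissue for triglyceride and retinoid assays.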